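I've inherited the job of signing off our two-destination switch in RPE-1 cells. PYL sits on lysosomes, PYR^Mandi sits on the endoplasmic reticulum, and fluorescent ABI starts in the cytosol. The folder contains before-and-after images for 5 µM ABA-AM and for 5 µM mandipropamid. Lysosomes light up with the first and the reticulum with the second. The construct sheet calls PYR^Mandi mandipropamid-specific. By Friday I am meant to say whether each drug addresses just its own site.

I can't rely on that sheet. PYR^Mandi was made from an ABA receptor, and micromolar ABA-AM can still switch it on weakly, even with PYL competing for ABI. A faint reticular signal would be easy to miss beside bright lysosomes. I don't expect the reverse problem, since PYL shows no detectable response to mandipropamid.

So I need all four combinations. I'll score the change in ABI colocalization with each receptor under each drug. Because these organelles touch, I'll also treat cells carrying just one receptor, with vehicle controls.

Next I'll step ABA-AM down through 1 µM, 500 nM, 200 nM and 100 nM. Around 200 nM I expect off-target binding under a tenth, with lysosomal recruitment inside ten minutes or so. That expectation rests on sparse evidence from COS-7, so my own series has to settle it. Colocalization won't give me a binding percentage; for that I'd need cytosolic cross-correlation calibrated against unlinked and tandem fluorophores.

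I'll approve a particular dose with useful lysosomal recruitment and tolerable leak, and write that concentration on the sheet.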